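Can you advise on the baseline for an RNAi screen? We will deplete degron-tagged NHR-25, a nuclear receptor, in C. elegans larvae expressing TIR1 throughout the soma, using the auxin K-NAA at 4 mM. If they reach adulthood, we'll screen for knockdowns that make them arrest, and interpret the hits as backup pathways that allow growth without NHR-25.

Establish the baseline with both K-NAA and the natural auxin IAA before screening. In such worms at 4 mM, NHR-25 depletion arrests most larvae on IAA and none on K-NAA, so reaching adulthood would not demonstrate growth without NHR-25. The cause is unresolved, and neither auxin is stronger for all targets.

Follow synchronized larvae for four days on each auxin at 4 mM, on matched ethanol (IAA's solvent) and on plain medium, with the TIR1-only parent on all four. If only IAA causes arrest, screen on K-NAA but describe your hits as enhancers of that treatment.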